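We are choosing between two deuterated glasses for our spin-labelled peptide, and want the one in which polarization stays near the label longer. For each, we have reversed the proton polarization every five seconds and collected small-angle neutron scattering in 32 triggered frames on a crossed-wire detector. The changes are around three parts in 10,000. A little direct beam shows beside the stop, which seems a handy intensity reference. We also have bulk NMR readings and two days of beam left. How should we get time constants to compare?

Spend your remaining beam on each glass without peptide, so that you can subtract its time-dependent scattering. Keep the microwave cycle, trigger, frames, geometry and beamstop identical, and collect comparable statistics. A wire detector can have a frame-locked modulation as large as your signal, which leaked beam spreads along the wires into low Q. It survives both averaging and removal of the cycle mean, and its phase can bias your time constants enough to mislead your choice.

1. Inspect the leak. If you reduce it by moving the stop, remeasure the samples too, because the blanks must match.

2. Do not use that spot to normalize frames. For 3 mm of 94% deuterated material, ΔT/T ≈ 0.1ΔP, so an NMR polarization change of 10⁻⁴ predicts only 10⁻⁵. A much larger swing points to the detector.

3. Put all runs on a common scale, and calculate Z(Q,k) = I(Q,k) − ⟨I(Q)⟩, subtracting each run's own cycle mean.

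4. Sum over frames k to obtain C = (2/32)ΣZ cos(2πk/32) and S = (2/32)ΣZ sin(2πk/32). Keep both, and add harmonics only if the residuals demand them.

5. Map atan2(S,C) across bright pixels. Regular steps between rows indicate a detector effect. Also compare radial averages from rows through the spot with those from strips avoiding it, which should agree for isotropic scattering.

6. Subtract each blank's C and S from its sample's at every Q, and fit the time constants to the differences. You can skip the subtraction if the blank's modulation proves negligible beside your signal.

7. The subtraction assumes an unchanged detector, so also fit the unsubtracted Z with your model plus a smooth background varying in both Q and time. A flat offset will not do. Include polarization-dependent incoherent scattering, and constrain the bulk polarization by NMR.

Treat disagreement between the two fits as systematic uncertainty. Prefer one glass only if its advantage exceeds that and the counting error.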